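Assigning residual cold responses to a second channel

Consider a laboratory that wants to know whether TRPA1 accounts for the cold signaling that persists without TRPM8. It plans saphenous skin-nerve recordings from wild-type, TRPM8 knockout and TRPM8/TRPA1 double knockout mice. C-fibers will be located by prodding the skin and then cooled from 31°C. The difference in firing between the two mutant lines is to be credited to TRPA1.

This subtraction depends on a full account of the single knockout. There, prodding can miss mechanosensitive fibers that activate near 32°C, adapt fast and fire some three times the ordinary number of spikes. Perhaps a 31°C bath adapts them beforehand, or perhaps they are too few to be sampled reliably. Without them, the mutant lines can look more alike than they are.

The laboratory should first search the same single-knockout filaments at 33–35°C both mechanically and with ice passed just above the corium. Strong, adapting units are then cooled from 34°C and 30°C in counterbalanced order. Prevalence comes from the mechanical sample, while ice yields a separate count of positive filaments per filament tested.

In double knockouts, ice finds cold-sensitive fields that lack the strong, adapting pattern. This is compatible with a requirement for TRPA1 but falls short of demonstrating one.

If ice exposes additional fibers, the laboratory should postpone the subtraction and try both searches in all three genotypes at 33–35°C, with effort matched.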